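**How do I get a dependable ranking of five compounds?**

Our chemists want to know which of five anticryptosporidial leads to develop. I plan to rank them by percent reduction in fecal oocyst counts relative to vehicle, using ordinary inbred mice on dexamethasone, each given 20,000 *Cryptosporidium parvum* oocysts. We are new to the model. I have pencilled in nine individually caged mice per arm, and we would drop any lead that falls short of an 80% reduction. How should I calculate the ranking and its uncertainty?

Fix the housing first, because every percentage depends on the vehicle mean. Dexamethasone-treated mice kept alone shed several-fold to tens of times fewer *C. parvum* oocysts than grouped mice, and you should expect about one in three, or more, to have blank smears without treatment. Why is still an open question. With controls near the detection limit, good and mediocre leads can both read as zero, and chance may decide which pass.

1. Keep four mice per cage for the whole run. With 16 mg/l dexamethasone 21-phosphate disodium in the water from arrival and your planned inoculum, nearly all untreated grouped mice shed.
2. Obtain the control mean, variance and within-cage correlation ρ from mice housed that way, in a pilot if necessary.
3. Recalculate the number of independent mice needed, and multiply by 1 + (m − 1)ρ, with m = 4. If nine still held and ρ were 0.5, you would need 22.5 mice, or six cages, per arm.
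4. Randomize entire cages to the compounds and vehicle.
5. Take pellets from each mouse on several days through peak shedding, and count them blind. Average within each mouse, then within each cage.
6. Calculate percent reduction as 100 × (1 − T/C), where T and C are the averages of the treated and vehicle cage means. Derive confidence intervals from those cage means, for example with Fieller's method for a ratio. Treating cagemates as independent would overstate your precision.
7. Drop leads whose intervals lie wholly below 80%. Rank the rest, but retest close contenders before choosing between them.

Single cages would be justified if you had to exclude mouse-to-mouse transmission, or if your own isolated controls were known to shed enough. Neither applies to you. If the budget is tight, test fewer leads per run, each run with its own vehicle arm, and keep several cages of four in every arm.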